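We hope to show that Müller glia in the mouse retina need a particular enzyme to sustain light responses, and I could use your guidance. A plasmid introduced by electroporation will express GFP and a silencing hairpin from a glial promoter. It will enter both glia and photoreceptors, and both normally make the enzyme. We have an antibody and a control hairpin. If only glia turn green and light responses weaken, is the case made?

A quick conclusion could credit glia with a defect that starts in photoreceptors. In the fly germarium, piwi silencing driven by c587-Gal4 depletes cap cells despite their lack of visible GFP. Your promoter need not behave that way, but green fluorescence cannot tell you. Stain the enzyme in electroporated regions of knockdown and control-hairpin retinas. Identify glia and photoreceptors by independent markers, then compare each with its control counterpart, ensuring that control staining stands well above background. If only glia lose the enzyme, name them. If both do, attribute the weaker responses to either or both.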